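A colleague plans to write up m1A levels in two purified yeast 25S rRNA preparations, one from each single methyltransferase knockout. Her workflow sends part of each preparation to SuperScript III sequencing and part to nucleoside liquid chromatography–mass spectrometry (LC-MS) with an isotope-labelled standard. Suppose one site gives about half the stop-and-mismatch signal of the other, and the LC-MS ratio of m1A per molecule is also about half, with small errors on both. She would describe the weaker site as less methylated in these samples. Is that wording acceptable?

Her wording is justified. A reviewer should object when such a statement rests on reverse transcription alone. In yeast 25S rRNA, SuperScript III produces a much weaker signal at 2142 than at 645 when the two are equally methylated, so a low signal by itself cannot establish low occupancy.

Here, however, the difference also comes from a measurement that involves no reverse transcriptase. Each knockout preparation retains a single m1A site, which makes its LC-MS value specific to that position even after digestion. The labelled standard supports quantification, and both techniques examine the same material. Under the supposed readings, the occupancy ratio itself shows the difference, and the signal ratio agrees with it.

She should calculate each signal as usual, dividing stopped plus mismatched reads by all reads arriving at the site. She can then present the ratio of those signals beside the LC-MS ratio, with their errors, and name the strains. No additional control is needed for this claim. Approve the statement that the weaker site is less methylated in these samples.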